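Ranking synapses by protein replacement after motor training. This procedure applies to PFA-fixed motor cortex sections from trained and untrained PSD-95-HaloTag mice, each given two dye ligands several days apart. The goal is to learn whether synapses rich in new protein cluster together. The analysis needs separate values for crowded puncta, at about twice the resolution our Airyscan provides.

These data arise when the first dye marks existing protein and the second marks protein made afterward. In an expansion gel, both are retained only through that protein, so customary softening can remove signal and distort rankings.

1. Anchor for 1 hour in 0.033 mg/ml acryloyl-X in PBS, so proteins can join the gel.
2. Infiltrate for 30 minutes, shaking on ice to delay gelation. Use PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. Polymerize for 1 hour at 37°C.
3. Omit protease and hot SDS, because this preparation doubles in size without them.
4. Wash in pure water for three 1-hour periods. Swelling levels off around twofold, and PBS would separate puncta less.
5. Examine one section for cracks, landmark expansion and total fluorescence before continuing, because experience with water differs among labs.
6. Register, segment, subtract background and calibrate against dye standards, so the colors are comparable. Then rank synapses by new/(old + new).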